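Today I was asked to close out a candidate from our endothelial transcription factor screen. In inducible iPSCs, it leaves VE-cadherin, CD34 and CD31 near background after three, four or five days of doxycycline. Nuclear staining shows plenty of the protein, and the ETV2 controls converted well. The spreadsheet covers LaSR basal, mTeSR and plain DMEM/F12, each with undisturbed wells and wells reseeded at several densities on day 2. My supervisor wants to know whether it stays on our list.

Most people would cross it off, and that is my first instinct too. Before I do, I should ask whether the culture conditions could have hidden a useful factor.

That happens when the verdict rests on cells seeded once and induced in a single medium. SOX17 can look nearly inactive until it is sparsely replated on day 2, and ETV2 can look mediocre in LaSR basal while converting almost everything in plain DMEM/F12.

This spreadsheet, though, already includes all three media, with and without reseeding, and the candidate is flat throughout. Neither explanation is left. The protein is present, longer induction changes nothing, and the controls show that we can detect conversion. All three markers are low, so I am not looking at converted cells that merely lack CD31.

I'll take the result at face value and recommend setting the candidate aside, with no further plates. My report will list the conditions covered and say that it did not drive endothelial conversion in this line. Our effort can go into confirming the hits.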